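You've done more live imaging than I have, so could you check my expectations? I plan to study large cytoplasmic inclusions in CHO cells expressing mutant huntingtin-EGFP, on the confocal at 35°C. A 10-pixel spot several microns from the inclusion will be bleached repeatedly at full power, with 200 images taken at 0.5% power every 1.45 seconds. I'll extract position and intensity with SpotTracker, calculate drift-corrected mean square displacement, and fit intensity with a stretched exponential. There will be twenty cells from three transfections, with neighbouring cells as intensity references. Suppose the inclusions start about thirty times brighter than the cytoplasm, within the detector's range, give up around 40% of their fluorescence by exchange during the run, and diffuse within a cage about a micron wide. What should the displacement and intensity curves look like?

The first thing I notice is that you're tracking an object while deliberately dimming it. If it faded towards the background, the tracker could start following noise and inflate the displacement. So how dim does it get? It starts at thirty times the cytoplasm and keeps 60%, which leaves it about eighteen times the original cytoplasmic level. Meanwhile, you're bleaching the cytoplasm itself, so the contrast may even improve. If photon noise dominates, localisation error grows by only about 30%. On a rough starting error of 20 to 30 nm, that is tiny beside a one-micron cage, so the tracking should hold throughout.

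For displacement, then, I'd expect a small offset from localisation error, an initial rise with a slope of about 4D, where D is the diffusion coefficient, and a bend to a plateau. For a centre exploring a circular region of radius 0.5 µm, the two-dimensional plateau is the radius squared, so roughly 0.25 µm². How soon it gets there depends on D. Your run lasts about 290 seconds, and I'd fit lags up to about 70 seconds, since the longer ones average over few independent steps.

For intensity, the soluble cytoplasmic pool should drop first. The inclusion sits several microns from the bleach spot, so it will follow more slowly, as fluorescent molecules leave and bleached ones replace them. After correcting for the slight imaging bleaching with your neighbouring cells, you should see a smooth decline from 1 to about 0.6, perhaps with a short initial shoulder while the soluble pool empties. A stretched exponential should describe that well, although the curve needn't have levelled off by the last frame.

So I'd expect a displacement curve that flattens at a few tenths of a square micron, alongside a gradual 40% loss of fluorescence that reflects real exchange.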